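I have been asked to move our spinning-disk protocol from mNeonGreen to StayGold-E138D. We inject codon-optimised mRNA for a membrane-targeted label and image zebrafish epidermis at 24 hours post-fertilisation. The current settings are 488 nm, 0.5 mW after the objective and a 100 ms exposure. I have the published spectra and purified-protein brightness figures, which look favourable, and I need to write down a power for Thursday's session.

Those figures tempt me to turn the laser down, perhaps by less than they suggest, to be safe. But they omit how much protein folds, matures and persists in an embryo, and even a cautious cut could leave me twofold short. In embryos like ours, E138D gives about half the signal of mNeonGreen. mBaoJin is also dimmer than mNeonGreen, and mStayGold merely equals it. What these proteins offer is slower bleaching.

So I will start at 1 mW and keep the exposure. E138D should still outlast our old label.

That factor comes from a single confocal system, so I should check it on ours. I will co-inject each identically tagged green mRNA with membrane-targeted mScarlet3 mRNA, about 40 pg each, and image three fields in about 20 embryos per construct at fixed settings. After subtracting laser-off backgrounds, I will average green over red within each embryo. E138D's mean ratio divided by mNeonGreen's gives B, and below saturation my power is 0.5 mW divided by B. Finally, I will confirm that our usual raw signal returns.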